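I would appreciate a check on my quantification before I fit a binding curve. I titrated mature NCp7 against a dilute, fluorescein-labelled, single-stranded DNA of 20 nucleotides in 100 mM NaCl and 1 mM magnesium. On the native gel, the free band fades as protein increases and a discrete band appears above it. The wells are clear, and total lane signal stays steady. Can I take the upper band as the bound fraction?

Bound DNA outruns free DNA when protein shrinks a long, loose coil enough to offset added mass and neutralized charge, as NCp7 does with dilute circles thousands of nucleotides long. Your 20-nucleotide strand has no such coil to collapse, so the ordinary reading is right. Subtract background, then calculate fraction bound as upper-band signal divided by the sum of the upper and free bands. Plot this against protein concentration and fit your curve as planned, allowing for protein depletion if the DNA concentration is not well below the apparent dissociation constant.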